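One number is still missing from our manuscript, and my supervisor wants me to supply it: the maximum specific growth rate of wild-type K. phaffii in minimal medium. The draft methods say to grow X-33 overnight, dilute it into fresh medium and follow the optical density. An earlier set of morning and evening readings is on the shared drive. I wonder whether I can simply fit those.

I can't use them for this. Two readings a day blur lag and rate together, but the larger trouble is the strain. X-33 counts as His+, yet it never regained normal His4. It has the C557G variant and grows slowly unless histidine is supplied. Even a perfect fit would probably understate its maximum.

Nor can I call it wild type, with an altered cell wall and upwards of 70 other mutations handed down from GS115. That sentence in the paper needs Y-11430 (CBS7435).

My plan is to grow both strains in replicate on 5 g/L glucose, with zero, 40 and 80 mg/L L-histidine. Each supplemented flask gets a supplemented overnight culture, so the cells don't start out short. I'll sample every hour and calculate µ = Δln(OD)/Δt across exponential growth.

Matching rates at the two doses will mean I have added enough. Otherwise I'll go higher. I expect Y-11430 to respond very little, and any gap left between the supplemented strains would point toward the other mutations. The methods will name the strain and histidine concentration behind each number.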